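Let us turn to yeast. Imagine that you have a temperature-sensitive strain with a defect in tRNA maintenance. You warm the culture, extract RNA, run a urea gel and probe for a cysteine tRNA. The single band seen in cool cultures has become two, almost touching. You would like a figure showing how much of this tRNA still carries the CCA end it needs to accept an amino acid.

A hasty figure could have its labels swapped, because it would call the faster band tailless without testing it. Three nucleotides make up only about 4% of a tRNA, and hairpins that survive in urea might outweigh that difference. In starved Trypanosoma brucei, tailless threonine tRNA actually runs above the intact form on 8% polyacrylamide with 7 M urea. That does not tell us the order in yeast, so you have to ask the ends.

Deacylate your RNA, treat half with CCA-adding enzyme and its nucleotide substrates, and run it beside the untreated half. The band that moves to the mature position is the trimmed one, even if gaining nucleotides sends it downward. Check that the extra band survives mild alkali, which rules out charging, and fails to bind leader or trailer probes, which argues against a precursor.

Then confirm that this band and tailless sequencing reads rise together as the culture warms. Once the enzyme test, reads and time course agree, divide intact signal by intact plus trimmed signal, and you have your figure.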